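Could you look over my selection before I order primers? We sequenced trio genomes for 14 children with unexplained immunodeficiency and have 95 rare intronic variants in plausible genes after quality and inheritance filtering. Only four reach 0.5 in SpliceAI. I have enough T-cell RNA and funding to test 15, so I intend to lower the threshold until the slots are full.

Lowering it cannot catch everything, because variants that destroy branchpoints can score zero. Run all 95 through BPHunter regardless of SpliceAI. Keep substitutions and deletions touching a branchpoint or the two bases upstream, with BPHunter scores of at least 3. Rank these separately, favoring whole-motif deletions, branchpoint or −2 changes, and introns with one branchpoint. Also flag any new acceptor dinucleotide between the branchpoint and natural acceptor, however weak. Reserve slots for both groups beside your four hits, guided by segregation and phenotype, and do not re-sort by SpliceAI.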